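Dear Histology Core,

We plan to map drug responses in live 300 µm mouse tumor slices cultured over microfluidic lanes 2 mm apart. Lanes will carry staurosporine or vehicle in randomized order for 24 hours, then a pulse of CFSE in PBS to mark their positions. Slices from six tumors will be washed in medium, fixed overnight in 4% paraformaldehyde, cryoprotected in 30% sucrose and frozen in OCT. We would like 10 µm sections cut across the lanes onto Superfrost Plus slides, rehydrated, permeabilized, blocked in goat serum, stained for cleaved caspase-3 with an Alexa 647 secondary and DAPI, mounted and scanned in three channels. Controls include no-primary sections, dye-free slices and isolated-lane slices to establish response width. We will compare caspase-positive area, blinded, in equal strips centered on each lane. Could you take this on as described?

Two signals must survive from the living slice to the scanner: the mark showing where each lane ran, and the cleaved caspase-3 showing what happened there.

The lane mark faces washing, overnight fixation, sucrose, rehydration and detergent, which would strip out a freely soluble dye. CFSE, however, attaches covalently to protein amines, and paraformaldehyde crosslinks those proteins in place. Delivery in PBS avoids consuming the reactive ester on medium components, while the subsequent wash in medium quenches and removes the excess. Labeling may be strongest near the channel surface, but sections cut across the lanes will include that edge.

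The usual cell-permeant form needs esterases to become fluorescent, so heavily damaged staurosporine lanes could be dimmer. That would matter if brightness were the measurement, but only position is needed. Surviving and early apoptotic cells should still label, and the fixed 2 mm spacing allows a faint lane to be located from its neighbors.

Staurosporine can spread sideways during 24 hours and might reach vehicle strips. Tissue binding should restrict its movement, and the isolated-lane slices directly measure the width of the response. Apoptosis caused by slicing or limited oxygen should affect randomized drug and vehicle lanes alike. Some dead cells could detach or pass beyond the caspase-positive stage, but most should remain held in the tissue, so this is more likely to trim a strong response than to erase it.

Cleaved caspase-3 is routinely preserved by this fixation and freezing sequence. Alexa 647 is well separated from CFSE and DAPI, making it unlikely that the lane mark will be counted as apoptosis. Dye-free slices test that possibility, and no-primary sections reveal nonspecific secondary binding and background in necrotic regions.

The work can go ahead as described. The remaining risks of losing the marks or assigning a response to the wrong lane appear small, and the chemistry and existing controls support that judgment with fairly high confidence.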